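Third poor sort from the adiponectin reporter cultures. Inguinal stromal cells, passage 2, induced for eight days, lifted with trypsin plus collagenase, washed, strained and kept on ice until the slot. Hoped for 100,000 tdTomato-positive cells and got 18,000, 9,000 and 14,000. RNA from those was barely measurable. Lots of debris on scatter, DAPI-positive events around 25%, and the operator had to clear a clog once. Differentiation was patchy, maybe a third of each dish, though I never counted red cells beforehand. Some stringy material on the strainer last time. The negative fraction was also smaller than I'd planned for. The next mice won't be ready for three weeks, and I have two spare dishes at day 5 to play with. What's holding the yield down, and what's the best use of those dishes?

Your main loss is probably adipocytes rupturing during handling and sorting, or floating away during washes. The debris, DAPI staining and strings suggest lysis, with released DNA trapping cells, which would also shrink the negative fraction. Patchy differentiation lowers the starting number too.

Take both dishes to day 8 and image them first to estimate red cell numbers. Use one to locate the loss, counting red cells after lifting, in the pellet and any floating layer, and after straining. Check the dish and strainer too. Lift with about 1 mg/mL collagenase plus 1% BSA at 37°C, with minimal trypsin and wide-bore tips. Include 50 to 100 µg/mL DNase I with magnesium and calcium, without EDTA. Spin once at 100 to 150 g and keep both supernatant and pellet, since cultured adipocytes may float or sink. Use a prewetted 100 to 150 µm strainer.

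If recovery is good, prepare the second dish immediately before a short sort. Ask for a 130 µm nozzle at low pressure, include high side scatter events, and mix gently throughout. Collect into TRIzol LS or lysis buffer for a low-input kit.

If recovery is poor and red cells float, harvest and wash that layer from the second dish instead, checking Adipoq enrichment against pellet RNA. If they mostly pellet, enrichment would need gentle separation by size, so lyse that dish directly for bulk RNA for now. If red cells were scarce to begin with, induce the next cultures at passage 1, fully confluent, with 1 µM rosiglitazone.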